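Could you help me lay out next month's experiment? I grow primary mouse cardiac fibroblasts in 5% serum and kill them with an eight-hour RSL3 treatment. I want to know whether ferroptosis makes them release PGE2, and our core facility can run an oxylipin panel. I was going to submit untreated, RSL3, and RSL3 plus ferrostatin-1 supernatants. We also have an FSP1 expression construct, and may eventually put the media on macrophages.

Your most valuable addition is ferrostatin-1 on otherwise untreated cells. It can lower resting prostaglandin release, possibly because synthesis needs lipid peroxides. If it halved output everywhere while RSL3 doubled it, you would see an apparently perfect rescue with the doubling still intact.

Start by splitting each independent preparation among vehicle (V), RSL3 (I), ferrostatin-1 (F), and the combination (IF). Incubate cell-free medium (M) alongside, with the same 5% serum for the same eight hours. Count cells and score death.

When the data arrive, look at F against V. Other mouse fibroblasts cannot tell you how much suppression yours will show. If there is essentially none, interpret rescue normally. Ask the core whether F clears its quantification limit, because otherwise the next ratio is unreliable.

Next, compare I/V with IF/F through the interaction term of a two-way ANOVA on log concentrations, blocking by preparation. You have rescue beyond basal suppression if IF/F sits near one and clearly beneath I/V. If the ratios resemble each other, dependence remains unsettled. Present absolute concentrations and confidence intervals.

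For every lipid, require I to exceed M as well as V before writing "released." Many oxylipins come with the medium and linger when dying cells stop removing them.

Then repeat with erastin, and test FSP1-overexpressing cells with and without induction. Assay PGE2 itself, as Ptgs2 transcripts do not establish secretion. FSP1 and ferrostatin-1 each prevent both peroxidation and death, so you cannot conclude that dying is necessary. To argue specificity, add apoptosis and necroptosis triggered without TNF, which can confound PGE2 comparisons.

Save F medium for the macrophages, since it alone can boost stimulated IL-6 secretion. Should you end up without F samples, describe any rise and its absence under co-treatment, and state that reduced basal production was not ruled out.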